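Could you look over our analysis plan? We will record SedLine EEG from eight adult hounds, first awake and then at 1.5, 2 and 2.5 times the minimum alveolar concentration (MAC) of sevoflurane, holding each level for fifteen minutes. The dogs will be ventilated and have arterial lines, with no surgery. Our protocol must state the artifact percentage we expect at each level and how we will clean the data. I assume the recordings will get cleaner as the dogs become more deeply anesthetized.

Plan for artifact to rise again at your deepest levels, and keep flagged epochs until you have read their raw EEG. In dogs, SedLine sometimes labels heavily suppressed EEG as artifact without any movement. An automatic cutoff could delete your deepest periods and understate suppression.

1. Predict movement and suppression separately. Expect moderate artifact awake and almost none while anesthetic EEG stays continuous, as is likely at 1.5 MAC. At 2 to 2.5 MAC, allow for roughly a third to a half being flagged.
2. Run pilot recordings to find where heavy suppression starts and whether it is flagged. Export artifact, suppression ratio, muscle activity and raw EEG together.
3. Summarize each hound at each level before averaging, because individuals may differ by tens of percentage points.
4. Plot artifact against suppression and muscle activity within each dog. Never convert between them, since an almost fully suppressed trace can carry little artifact.
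5. Read the flagged stretches. A nearly flat trace with quiet muscles and acceptable impedance suggests suppression, so check dose and arterial pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.
6. Report the data lost at each level, and give results with and without exclusions.

To check a suspect stretch, leave the electrodes alone and see whether artifact falls as continuous EEG returns. Also calculate 100 × suppressed time / total time from the raw trace and compare it with the monitor's ratio.

Word your prediction cautiously. The evidence is thin, and it does not separate depth from elapsed time or hypotension. Although average artifact at peak suppression can far exceed the awake value under sevoflurane, it can fall below it under isoflurane or propofol, for unknown reasons. Let your pilot recordings settle what you write.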